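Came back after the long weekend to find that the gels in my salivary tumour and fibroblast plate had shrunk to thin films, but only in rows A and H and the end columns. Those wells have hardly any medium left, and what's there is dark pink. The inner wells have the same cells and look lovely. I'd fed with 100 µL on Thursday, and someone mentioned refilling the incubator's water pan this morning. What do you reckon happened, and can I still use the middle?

Those wells almost certainly dried out. The outer ring evaporates fastest, and 100 µL leaves little margin over a long weekend, especially if the water pan ran dry. The dark pink fits concentrated medium that has turned alkaline. Fibroblast contraction wouldn't remove the medium or affect only the edges.

You can probably use the middle, but write off the outer wells, since rehydrating won't undo the osmotic damage. Here's what I'd do today:

1. Before feeding, measure the medium left in a few central wells and a few in rows B and G and columns 2 and 11. Compare with what you'd expect from Thursday. A loss of up to about 10% is generally tolerable, while I'd exclude wells approaching 20% from quantitative work. If you have an osmometer, compare against fresh medium too.

2. Photograph the plate and feed the keepers with warm medium. If they've lost noticeable volume, do two half changes a few hours apart, as topping up alone leaves the extra salt behind.

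3. Ask whether the pan was actually dry, and check the CO2 reading and door seal. Warn anyone else who had plates in there.

4. Look again after 24 to 48 hours. If the second ring is growing like the centre, carry on.

For expansion, staining or a pilot, healthy inner wells should be fine. If this was a drug experiment, evaporation also raised the doses, so check for a trend towards the edge and repeat any result that matters. If all your controls were in the outer columns, rerun the comparison.

Next time, use the inner 60 wells and fill the outer ones with 200 µL of sterile PBS or water. Give the cultures 150 to 200 µL before a long weekend, as the gel volume allows, keep the plate away from the door, and fill the pan before you leave. If that incubator keeps drying out, stand the plate in a vented box with a dish of sterile water.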